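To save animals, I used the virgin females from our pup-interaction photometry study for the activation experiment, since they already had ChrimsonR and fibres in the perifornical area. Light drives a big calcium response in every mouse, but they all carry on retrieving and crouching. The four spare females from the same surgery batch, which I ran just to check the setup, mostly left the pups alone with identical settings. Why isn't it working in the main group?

The likeliest reason is that your main group is no longer pup-naive. Even one unstimulated first encounter can establish maternal behaviour that perifornical stimulation no longer overrides, and photometry gave them that experience. Assuming the spares never met pups, that is the obvious difference.

- First check that the spares really responded to light, because naive virgins often ignore pups anyway. Compare any laser-off periods, and check the earliest photometry videos to see whether the main group started out the same way.
- The main group might also be getting weaker activation. Measure power through the patch cord, and check that the calcium signal decays over hundreds of milliseconds or longer, since a square response suggests light artefact. Photometry excitation light can also partly activate ChrimsonR, so match it between groups. Fos and placement histology will help settle this.

The quickest informative test is to give the spares one session without light, then stimulate again the next day. Care that appears and then drops suggests the stimulation works, though four mice make it only a pilot. It wouldn't rule out experience as the cause, since females stimulated at their first encounter can remain susceptible.

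For the real experiment, use fresh naive females, about 15 each with opsin and control virus. Run five-minute tests a day apart with light on, off, then on, and test the group-by-session interaction, as the deficit may only be clear in session three. The order effect isn't firmly established, so pilot an off-first group if you can. I wouldn't rely on a rest period, since sensitisation persists, or keep raising the power. Keep the current data as your experienced group.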